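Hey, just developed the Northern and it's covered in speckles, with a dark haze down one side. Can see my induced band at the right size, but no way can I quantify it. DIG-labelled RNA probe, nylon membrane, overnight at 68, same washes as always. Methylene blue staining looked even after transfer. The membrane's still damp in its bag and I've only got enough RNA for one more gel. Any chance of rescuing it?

Yes, there's a good chance. With even transfer and the right band, this is probably detection background: speckles suggest antibody aggregates or undissolved block, and one-sided haze suggests poor coverage or pooled substrate. Keep the membrane wet and save your RNA.

Try these in order:

- Rinse in detection buffer, add fresh substrate evenly and re-expose in a clean, uncreased bag with the excess squeezed out. If the haze moves or clears, it was the substrate or bag.
- If it stays, wash for an hour or more in maleic acid buffer with 0.3% Tween 20, changing it several times, then re-equilibrate and add substrate.
- If that fails, strip twice for an hour at 80 °C in RNase-free 50% formamide, 5% SDS and 50 mM Tris pH 7.5. RNA probes can resist stripping, so repeat detection before rehybridising with enough solution to cover the membrane freely.

For any new detection, use fully dissolved block, spin the anti-DIG for five minutes at full speed, and dilute from the top at 1:10,000 to 1:20,000.

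Haze that survives all this probably marks where the membrane dried with probe on it, and may be permanent. You can still quantify unsaturated bands in the clean lanes using local background subtraction. If you do need that last gel, test your reagents on a scrap of blank membrane first.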